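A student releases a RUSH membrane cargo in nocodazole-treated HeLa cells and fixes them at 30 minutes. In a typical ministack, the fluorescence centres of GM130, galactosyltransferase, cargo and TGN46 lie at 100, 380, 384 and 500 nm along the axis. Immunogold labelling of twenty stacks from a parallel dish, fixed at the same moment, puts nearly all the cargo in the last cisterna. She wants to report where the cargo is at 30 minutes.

**Question 1. When can a fluorescence centre misplace a cargo, and does that apply here?**

It misleads when the cargo occupies separate pools. The centre is Σfᵢxᵢ, the sum of each pool's fraction multiplied by its position. If the ER keeps feeding the cis face while earlier arrivals gather in the trans-Golgi network (TGN), the average can land on a cisterna that holds little cargo. Gold labelling would then show peaks at both ends of the stack. Hers shows a single pool in the last cisterna at the very time she is measuring, so she can read the centre as a real location.

**Question 2. How should she calculate the position?**

She should select isolated ministacks seen from the side, subtract background and correct the colour shift between channels. She then finds each channel's intensity-weighted centre along the axis and calculates:

Position = (cargo − GM130) / (TGN46 − GM130).

For this stack, the cargo lies at (384 − 100) / (500 − 100) = 0.71. The same calculation puts galactosyltransferase, her trans-Golgi reference, at 0.70. She should repeat this across stacks from several cells and independent preparations, and report the mean and spread for both proteins. A gap of 4 nm in one stack is too small to interpret.

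**Question 3. What can she conclude?**

If the other stacks agree, she can state that the cargo is in the trans-Golgi at 30 minutes. That statement needs no longer chase or processing assay. It leaves the later route open, because a cargo's present location does not reveal where it will bud. Laboratories have obtained mixed results on passage through the TGN, so she should check the distribution afresh before extending her reading to another time, cargo or cell type.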